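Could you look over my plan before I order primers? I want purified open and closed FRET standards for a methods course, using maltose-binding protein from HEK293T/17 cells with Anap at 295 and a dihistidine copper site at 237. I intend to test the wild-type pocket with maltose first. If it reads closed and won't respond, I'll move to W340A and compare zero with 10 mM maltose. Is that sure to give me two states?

Yes, you can count on the purified mutant switching. From these cells, the wild-type-pocket protein can look closed and disregard maltose however thoroughly you wash it, whereas W340A reproducibly reads open without sugar and closes with it. Why it helps is still unproven, but you don't have to identify a ligand to use it. Expect distances typically within about 2 Å of the crystal values, rather than an exact match.

Start with your wild-type test, measuring copper quenching with and without saturating maltose. Include a construct without the dihistidine site, and calculate E = 1 − (fraction of fluorescence remaining with the site)/(fraction remaining without it). Obtain distances from r = R₀(1/E − 1)^(1/6), where R₀ is the Förster distance. If maltose raises quenching and takes about 8 Å, or somewhat less, off the distance, keep that protein.

If it stays closed, put W340A into both the standard and its control and repeat the measurement. Don't economize on maltose, since an apparent affinity near 0.3 mM leaves over a fifth of the mutant empty at 1 mM. Order the primers, and keep zero and 10 mM as your two conditions.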